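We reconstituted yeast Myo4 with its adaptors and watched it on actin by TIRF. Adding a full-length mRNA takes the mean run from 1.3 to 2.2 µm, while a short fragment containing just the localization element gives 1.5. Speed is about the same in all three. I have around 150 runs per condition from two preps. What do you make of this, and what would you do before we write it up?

The full-length effect looks real, and my best bet is that the long RNA recruits extra motors or holds the two-motor complex together better, since either extends runs without changing speed. A bulky RNA might also slow a detached motor's diffusion enough for it to rebind unseen, merging consecutive runs, though that is uncertain for Myo4. I wouldn't claim a fragment effect. With 150 roughly exponential runs, each mean has a standard error of about 8%, so 1.3 and 1.5 µm are indistinguishable.

First, check that the increase holds in each prep separately, and add a third. Fit the distributions with a common minimum run length, treat runs reaching filament ends as censored, and confirm that bleaching is much slower than detachment.

The most useful experiment is to label the RNA and motor in different colours and score only runs carrying RNA. The fragment may simply bind poorly, leaving you measuring mostly RNA-free complexes, so titrate it too. Then compare motor brightness or bleaching steps. Brighter complexes running farther indicate extra motors, while longer runs at equal brightness suggest stabilisation or rebinding. Several RNAs per spot would indicate clustering, so dilute and spin before imaging.

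Finally, test the full-length RNA with its localization elements mutated, which separates specific recruitment from a length effect. If your transcript has several elements, as ASH1 does, include a version retaining just one. If brightness is equal, pad the fragment to full length with unrelated sequence to see whether bulk is enough. Report run frequency too, as it may respond more strongly. Without these controls, you can report longer runs but should leave the mechanism open.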